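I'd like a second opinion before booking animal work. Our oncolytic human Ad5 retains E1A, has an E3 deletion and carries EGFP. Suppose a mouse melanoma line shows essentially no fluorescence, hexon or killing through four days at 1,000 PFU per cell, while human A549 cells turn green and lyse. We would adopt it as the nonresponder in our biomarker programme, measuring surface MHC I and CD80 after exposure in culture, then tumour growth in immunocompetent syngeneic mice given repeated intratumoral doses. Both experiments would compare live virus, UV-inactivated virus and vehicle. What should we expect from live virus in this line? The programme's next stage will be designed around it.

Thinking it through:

What do the three negatives establish? A549 shows that the stock works. The dose is high, and four days is ample. So I accept that this melanoma line supports little or no productive infection.

Does that mean the virus never gets in or acts? In permissive human cells, entry, early expression, late expression and lysis go together. In mouse cells they often separate. Human Ad5 can enter and express E1A, then stall before making much late protein. Hexon is a late product, and lysis is later still. Neither tests the early phase.

Does the missing EGFP settle it? Only if it has an independent promoter that is active in these cells. I am not told that. Transgenes in oncolytic adenoviruses are often tied to late viral transcription. If this one is, all three negatives could reflect one block. Poor entry through low receptor expression remains possible, and a silent constitutive reporter would favour it. But at this dose, some uptake is plausible.

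Could a stalled infection change your endpoints? Yes. E1A alters host transcription and can sensitise cells to immune killing. Viral DNA can trigger innate signalling. If the E3 deletion removes gp19K, the virus also loses a means of holding MHC I inside the cell. In mice, repeated doses reach stromal and immune cells too, and early viral proteins supply T cell targets. None of this requires lysis. UV treatment suppresses viral gene expression, so that arm need not match live virus.

I would therefore expect no meaningful oncolysis, but quite possibly higher MHC I or CD80 and slower tumour growth, beyond the UV control. I am unsure of the size of those effects. I am confident that nonresponse has not been shown. Before booking animals, measure E1A expression at about one day and run your planned three-arm culture experiment. Until then, call the line nonpermissive, and do not build the next stage around it as a nonresponder.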